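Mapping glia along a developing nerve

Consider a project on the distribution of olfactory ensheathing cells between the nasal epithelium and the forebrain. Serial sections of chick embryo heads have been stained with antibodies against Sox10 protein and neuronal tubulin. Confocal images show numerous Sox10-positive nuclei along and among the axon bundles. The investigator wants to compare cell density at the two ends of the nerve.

Such images arise when antibody binds the cells' own Sox10, an established marker of developing chick ensheathing glia. Undercounting becomes a concern in larval Xenopus, where a sox10-GFP transgene labels only a few round, mostly superficial, unidentified cells despite enhancement, and vimentin is needed to reveal the roughly 300 fusiform wrapping cells. Reports on that problem are mixed, so frog workers should check their own line. These chick sections involve no transgene. Count the Sox10-positive nuclei as usual, divide by the nerve volume sampled, and compare the two ends within each embryo.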